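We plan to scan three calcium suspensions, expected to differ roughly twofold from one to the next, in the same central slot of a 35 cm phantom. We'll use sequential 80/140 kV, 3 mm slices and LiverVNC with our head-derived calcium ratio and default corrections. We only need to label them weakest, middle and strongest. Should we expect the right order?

Yes, although you are processing one substance with a rule written for another. Such rules impose the original's behaviour on the newcomer, which matters whenever the resulting error can change your decision.

Here the software adjusts calcium's dual-energy ratio for size as though it were iodine's. That ratio rises with size in sequential scans but falls in split-filter scans, so predicting the bias normally means measuring the trend. At abdomen size, split-filter values can saturate at either extreme, while sequential scans leave residual calcium and read about a fifth low.

But you want only a ranking. Your samples share a slot, a phantom and a sequential protocol, so all three shrink by roughly the same proportion, which cannot reverse twofold differences. Run the scans as planned, take each suspension's mean, and label them in that order.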